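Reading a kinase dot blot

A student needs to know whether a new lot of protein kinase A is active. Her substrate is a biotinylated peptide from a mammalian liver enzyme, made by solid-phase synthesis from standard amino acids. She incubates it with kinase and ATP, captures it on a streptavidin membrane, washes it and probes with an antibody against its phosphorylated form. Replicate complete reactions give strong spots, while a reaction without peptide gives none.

Such spots arise when an antibody binds a phosphorylated residue, regardless of when the phosphate was attached. That matters for substrates expressed in E. coli, whose kinases can modify serine, threonine and tyrosine. Those substrates need a measured baseline from the same preparation, even after phosphatase treatment.

This peptide, however, was assembled chemically from unphosphorylated residues and has never been inside a cell. It needs no search for bacterial sites. Compare the spots with the usual no-enzyme blank for antibody background, and read signal above that blank as evidence that the lot is active.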